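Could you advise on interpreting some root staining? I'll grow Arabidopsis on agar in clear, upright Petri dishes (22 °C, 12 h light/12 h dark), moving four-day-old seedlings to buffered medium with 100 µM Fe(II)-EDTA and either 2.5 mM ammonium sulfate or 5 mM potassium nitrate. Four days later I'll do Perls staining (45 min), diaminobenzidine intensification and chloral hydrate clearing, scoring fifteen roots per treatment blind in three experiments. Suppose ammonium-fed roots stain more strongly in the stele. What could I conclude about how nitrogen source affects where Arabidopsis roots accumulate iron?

Let's trace the brown colour back. Perls reagent converts accessible non-haem iron into Prussian blue, which catalyses diaminobenzidine oxidation. Root peroxidases could also give colour, but acid treatment and the usual azide and peroxide quench should suppress them. Omitting ferrocyanide would show us any remainder.

Now, what drives the deposition? Our roots spend twelve hours a day illuminated in 100 µM iron-EDTA. The ferrous complex oxidises readily, and blue and near-ultraviolet light reduce it again while degrading the chelator. That supplies reactive iron and oxidants over four days, potentially plenty for such a sensitive stain. Both treatments get the same light, but we can't assume it cancels. Ammonium changes apoplastic pH and redox conditions even in buffered medium, and those govern where released iron settles. We could thus see darker steles even if ammonium had little effect in darkness.

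We can conclude that ammonium increases stainable stele iron relative to nitrate in illuminated roots on this medium. We can't yet extend that to normally dark roots. Let's repeat both treatments with roots and agar shielded and shoots lit, alongside clear plates. If the difference persists, the broader reading holds, and if it fades, it depended on light.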